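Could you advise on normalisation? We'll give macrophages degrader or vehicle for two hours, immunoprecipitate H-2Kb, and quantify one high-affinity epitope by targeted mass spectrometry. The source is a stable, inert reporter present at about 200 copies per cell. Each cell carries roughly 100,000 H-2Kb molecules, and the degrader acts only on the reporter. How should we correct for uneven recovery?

Recovered H-2Kb is the natural reference, provided treatment leaves it alone. Internal references don't always oblige: irradiate one face of a mouse ear, and the shaded face loses deep pigment, exaggerating the contrast. With an abundant antigen, degradation can raise total H-2Kb, probably by easing a peptide shortage, and division then conceals part of the induction.

That requires enough new peptide to enlarge the pool. Even if all 200 copies of your reporter yielded a surface complex, they would add only 0.2%, far below your measurement error.

Use the ordinary correction. Start with equal cell numbers, quantify the epitope against a labelled peptide standard, and divide by the H-2Kb heavy chain recovered in the same precipitation. Then compare those ratios between degrader and vehicle.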